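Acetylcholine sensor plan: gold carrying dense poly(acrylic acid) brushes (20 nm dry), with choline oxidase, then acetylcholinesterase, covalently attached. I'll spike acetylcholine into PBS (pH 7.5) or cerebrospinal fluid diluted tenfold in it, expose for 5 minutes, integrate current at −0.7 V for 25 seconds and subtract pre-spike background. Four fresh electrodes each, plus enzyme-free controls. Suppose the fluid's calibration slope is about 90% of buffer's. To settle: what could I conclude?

The slope measures response to added acetylcholine, so steady contributions from oxygen reduction and endogenous choline largely disappear with background subtraction. Could cholinesterase in the fluid consume the spike? Any hydrolysis during those five minutes yields choline, which the electrode also detects, so little signal should be lost. Flat enzyme-free controls would confirm that the response is enzymatic. With four electrodes per group, a 10% difference may fall within electrode-to-electrode scatter.

I could conclude that tenfold-diluted cerebrospinal fluid has at most a modest effect on sensitivity. The sensor measures spiked acetylcholine nearly as well there as in PBS, and a buffer calibration would underestimate the additions by roughly 10%.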